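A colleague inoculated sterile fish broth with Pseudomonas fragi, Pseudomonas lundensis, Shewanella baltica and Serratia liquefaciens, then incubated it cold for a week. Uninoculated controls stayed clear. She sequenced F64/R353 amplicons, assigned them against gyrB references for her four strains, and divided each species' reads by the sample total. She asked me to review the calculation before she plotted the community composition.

Her calculation is appropriate. Counting only gyrB causes trouble when these primers also amplify its paralogue parE, as they do in Firmicutes such as Carnobacterium and Brochothrix. There parE can supply most of a species' reads, and the two genes need to be summed.

All four organisms in her broth are Proteobacteria, which yield only gyrB with these primers, so there is nothing to add. She should keep dividing each species' gyrB reads by all gyrB reads in the sample and make her plot, treating the proportions as semiquantitative, as usual for amplicons.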